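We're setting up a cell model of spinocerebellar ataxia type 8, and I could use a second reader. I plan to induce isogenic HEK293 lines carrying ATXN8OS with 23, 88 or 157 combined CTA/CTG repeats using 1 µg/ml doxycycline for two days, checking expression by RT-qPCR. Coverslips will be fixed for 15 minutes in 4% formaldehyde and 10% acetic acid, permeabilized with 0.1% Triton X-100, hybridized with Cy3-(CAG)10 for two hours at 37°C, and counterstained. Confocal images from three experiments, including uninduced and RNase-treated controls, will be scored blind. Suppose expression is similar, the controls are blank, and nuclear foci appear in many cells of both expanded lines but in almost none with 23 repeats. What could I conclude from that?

Let's follow the RNA through the protocol. Doxycycline can affect mitochondria, but all three lines receive it. Formaldehyde anchors RNA, while acetic acid extracts some protein and improves nuclear access. Triton and washing can remove poorly fixed RNA, and the coverslip and counterstain can add background. Could this handling manufacture foci? It would have to gather only expanded transcripts into spots while they were being crosslinked, which is unlikely. Hybridizing at 37°C leaves genomic DNA largely double-stranded, and our blank RNase and uninduced controls exclude DNA binding and Cy3 aggregates.

The probe deserves more thought, because longer repeats bind more copies. Going by total length, we gain roughly fourfold and sevenfold in signal per transcript, somewhat more after allowing for the CTA portion. Could the 23-repeat RNA form equal clusters that we miss? That would require the expanded foci to be fairly close to our detection limit. But one expanded transcript carries at most roughly 8 to 15 dyes, which is faint by routine confocal imaging. Conspicuous foci probably hold many transcripts, and equivalent short-repeat clusters should then remain dimly visible. We can check the intensity margin in the same images, using a probe outside the repeat if it proves narrow.

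We could therefore conclude that, at similar expression, expanded ATXN8OS RNA forms nuclear CUG-containing foci at both 88 and 157 repeats, whereas the 23-repeat RNA rarely forms detectable ones. That reproduces an expected feature of SCA8, although it doesn't yet establish protein sequestration or toxicity.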